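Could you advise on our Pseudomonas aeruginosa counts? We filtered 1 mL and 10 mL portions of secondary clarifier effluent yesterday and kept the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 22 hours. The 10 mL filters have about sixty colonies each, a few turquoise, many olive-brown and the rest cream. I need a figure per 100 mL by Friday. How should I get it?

The usual reading counts only blue to blue-green colonies, but in effluent these are mostly other bacteria, and most real P. aeruginosa are brownish. Take both your turquoise and your olive-brown colonies and restreak them straight onto fresh RAPID'P. aeruginosa agar, up to eight per plate. After 21 ± 3 hours at 41.5 °C, count the streaks growing blue, green or brown, and multiply each filter's total by ten. Expect roughly a quarter to fail, almost all of them impostors that could grow only on the membrane. That fraction is provisional, so record your own.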